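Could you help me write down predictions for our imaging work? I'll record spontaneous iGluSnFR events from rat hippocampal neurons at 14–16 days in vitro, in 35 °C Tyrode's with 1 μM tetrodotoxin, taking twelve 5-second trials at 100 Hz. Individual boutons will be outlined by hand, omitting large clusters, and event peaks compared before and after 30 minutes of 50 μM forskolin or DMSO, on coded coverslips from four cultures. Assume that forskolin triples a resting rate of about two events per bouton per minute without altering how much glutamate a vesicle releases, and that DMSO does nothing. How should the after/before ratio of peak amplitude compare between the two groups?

The main thing that could link release rate to peak height is overlap, since two vesicles released close together would look like one large event. Your rate rises from about 0.03 to 0.1 events per second per bouton. Allowing roughly 50–100 ms for a flash, the chance of another arriving within it rises from about 0.2–0.3% to 0.5–1%, and most such pairs would be resolvable at 100 Hz. Even an outline containing three boutons would reach only a few percent, whereas a 10% rise in mean amplitude needs about one extra event in ten to be doubled. Tetrodotoxin also removes the spikes that would synchronize neighbours.

Depletion and sensor saturation are similarly unlikely to matter. Ten seconds between events leaves ample time for glutamate clearance and sensor recovery, and six vesicles a minute is well within recycling capacity. Bleaching over a minute of illumination could shift peaks somewhat, but both groups receive the same exposure.

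I would predict an after/before amplitude ratio near 1 in both groups, with no forskolin-specific change. Forskolin should instead raise the count from about two to six events per bouton per 60-second recording. With so few events, summarize individual event peaks by coverslip.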